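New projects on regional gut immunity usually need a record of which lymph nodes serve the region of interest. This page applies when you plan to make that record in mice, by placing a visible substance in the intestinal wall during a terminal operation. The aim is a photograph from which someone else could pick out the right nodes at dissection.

1. Obtain AMI black Chinese calligraphy ink and start with it as sold. This choice matters most, because it stays local yet reaches the node within seconds. Evans blue and Chicago blue stain too broadly to distinguish segments, and Pelikan India ink does not visibly drain. We name brands because the basis is a qualitative comparison of individual products.
2. Give isoflurane, plus subcutaneous buprenorphine (0.1 mg/kg) and carprofen (5 mg/kg). Keep the surgery non-recovery, as the ink's toxicity and persistence are unknown.
3. Shave, sterilize and open up to 3 cm of midline. Rest the gut and nodes on moist cloth, wetting them every 2–5 minutes to prevent drying.
4. At 6×, steady the segment gently and insert a 29G needle horizontally, bevel up, to keep it shallow. Inject 10 µl subserosally. Repeat if no pocket appears, since the pocket shows that you avoided the lumen.
5. Follow the lymphatics and photograph at 1 minute. Label the one or two black nodes for individual collection, because pooling dilutes their antigen response.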